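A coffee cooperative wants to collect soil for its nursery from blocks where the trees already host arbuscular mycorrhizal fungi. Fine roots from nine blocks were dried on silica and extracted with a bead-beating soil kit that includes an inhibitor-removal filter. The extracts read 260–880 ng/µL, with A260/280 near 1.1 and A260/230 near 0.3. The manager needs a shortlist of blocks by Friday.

The shortlist depends on PCR detection, so consider what the readings say about amplification.

Absorbance at 260 nm is the sum of contributions from DNA and other compounds, including root phenolics. Those compounds inflate the concentration and distort the ratios. Inhibition, however, depends on what they do to polymerase after dilution, which absorbance cannot measure. Because a short, multicopy target needs little template, these extracts will probably work. Rejecting them would waste usable DNA.

Dilute each by its reading divided by 20, here 13–44-fold. Use 2 µL in a 25 µL Taq reaction with 1 µM each of AMV4.5NF and AMDGR. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.

Shortlist blocks giving a distinct band near 300 bp while the no-template control stays blank, and sequence bands to confirm their identity. Evidence is thin for weak colonisation, so retest negatives with more template, less template and a spike of amplifiable DNA before excluding a block.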